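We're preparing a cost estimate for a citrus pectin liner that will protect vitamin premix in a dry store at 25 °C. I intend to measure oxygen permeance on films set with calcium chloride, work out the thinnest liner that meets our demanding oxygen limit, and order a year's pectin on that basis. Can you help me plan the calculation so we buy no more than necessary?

Switch to calcium propionate or acetate, mole for mole, before sizing the order. Either lowers pectin's dry oxygen permeability relative to chloride, so your present plan risks an unnecessarily thick liner.

Since laboratories report differing results, measure permeance times thickness on at least four independent films each of the new salt and chloride, at your store's humidity. Take the new salt if its lead exceeds the scatter. Otherwise, eliminate defects, leaks and instrument limits before retaining chloride. Divide the chosen value by your maximum allowed permeance, and cost that thickness.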